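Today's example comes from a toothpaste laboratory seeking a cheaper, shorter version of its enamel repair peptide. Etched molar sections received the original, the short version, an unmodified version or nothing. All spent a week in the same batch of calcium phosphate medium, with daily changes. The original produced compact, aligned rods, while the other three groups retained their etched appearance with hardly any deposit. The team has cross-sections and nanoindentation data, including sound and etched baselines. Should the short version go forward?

Finish the standard comparison, and drop the short version if its hardness agrees with the pictures. You can do that with the data already collected.

There is a circumstance in which I would hold off. A strongly supersaturated solution can cover every specimen in disordered mineral, probably because spontaneous precipitation outruns growth directed by the surface. Good and bad coatings then look alike, and you need roughly six days in a gentler medium, such as artificial saliva, before choosing between them.

Look at what happened here, though. The original peptide built aligned rods in this very liquid, while the controls stayed almost bare. The medium and the duration evidently allow a working template to show itself.

So, first, code the cross-sections to hide their treatment. Measure the thickness of any new layer at several preset positions, and score whether its crystals are aligned and continuous with the enamel. Simply identifying hydroxyapatite would tell you little about that organization.

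Second, average the indents within each section. Twenty indents on one piece of tooth still represent one specimen.

Third, calculate recovery as treated hardness minus etched hardness, divided by the difference between sound and etched hardness. Zero means that nothing was regained, and one means a return to the sound value.

Fourth, compare the short version with both negative controls and with the original, giving confidence intervals and allowing for sections that share a tooth. The controls tell you whether it does anything, and the original tells you whether it is an adequate replacement.

Finally, make the decision. If it sits with the controls and clearly below the original, keep the original. State that the shortened peptide failed to repair enamel in this laboratory assay, and spend the next batch of teeth on another candidate.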